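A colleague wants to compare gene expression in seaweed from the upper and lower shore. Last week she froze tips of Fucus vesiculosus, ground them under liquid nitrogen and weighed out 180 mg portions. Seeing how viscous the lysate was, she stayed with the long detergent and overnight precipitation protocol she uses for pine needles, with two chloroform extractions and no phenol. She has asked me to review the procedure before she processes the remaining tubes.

Her protocol is the standard CTAB and lithium chloride extraction, and it is the right starting point. It becomes a poor choice when someone applies it to an agar-producing red, such as Gelidium, simply because the tissue is rich in polysaccharide. There, lengthy handling and precipitation lose RNA, and quick guanidine lysis with a silica column recovers several times more.

Fucus, however, is a brown seaweed. Browns contain abundant phenolics and viscous alginate, the likely reason that columns perform badly on them, so the longer procedure earns its time.

She should carry on lysing the frozen powder in CTAB buffer, extracting with chloroform alone and precipitating the aqueous phase with lithium chloride. She should then wash the pellet in 70% ethanol, dissolve it and treat it with DNase. As with any new species, three extractions from one batch of powder will show whether yield is sufficient and the 28S/18S ratio reaches 1.0. Absorbance ratios should be near 2, although they can mislead below roughly 80 ng/µL. I have no changes to request.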